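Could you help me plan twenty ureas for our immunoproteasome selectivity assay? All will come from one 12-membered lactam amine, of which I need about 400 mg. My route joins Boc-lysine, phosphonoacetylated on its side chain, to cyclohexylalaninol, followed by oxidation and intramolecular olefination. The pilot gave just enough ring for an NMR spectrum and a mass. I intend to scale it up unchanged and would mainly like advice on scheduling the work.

All twenty ureas depend on that closure, so fix it before scaling. With two secondary amides, you may keep losing half your material or more.

First, rebuild with 2,4-dimethoxybenzyl (Dmb) on lysine's ε-nitrogen, which should bring closure to roughly four-fifths. Leave the cyclohexylalaninol nitrogen unsubstituted. Dmb there might fold the chain, but it can leave you with no ring, presumably because it shields the aldehyde. Also replace Boc with Cbz, which cyclizes better.

In week one, reductively aminate Nα-Cbz-lysine using 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid (methanol, 40 °C, overnight). Only then introduce diethylphosphonoacetyl imidazolide (2 equivalents, Na₂CO₃, aqueous dioxane). Attach your amino alcohol using PyAOP/DIPEA.

In week two, oxidize a small portion with Dess–Martin periodinane (1.2 equivalents, 90 minutes) and wash with thiosulfate and bicarbonate. Feed it over two hours into Zn(OTf)₂/TMEDA/triethylamine (2.2/1.2/4 equivalents) in THF to reach 5 mM. After overnight stirring, verify monomeric E-lactam before committing the rest.

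In week three, strip both protecting groups in 9:1 TFA/thioanisole (50 °C, four hours). Make the ureas last, so that their substituents never meet the acid.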